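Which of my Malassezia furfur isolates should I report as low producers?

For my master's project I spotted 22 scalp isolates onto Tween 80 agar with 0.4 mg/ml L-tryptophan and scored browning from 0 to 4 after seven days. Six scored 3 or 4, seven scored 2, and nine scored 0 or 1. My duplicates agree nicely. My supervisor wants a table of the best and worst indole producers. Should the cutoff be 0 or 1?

Neither cutoff is safe yet. Some of your nine may make plenty of indoles on different food. At 0.5 mg/ml tryptophan or less, Tween 80 agar can leave a good producer nearly colourless, and duplicates will faithfully repeat that result.

Having no competing nitrogen is only part of what pigmentation needs. A separate carbon source helps, as does sulfate or sulfide, while cysteine and methionine do not substitute. The lack of added sulfur might explain your agar's behaviour, although that is unproven.

**Change the base for all 22.** I would start with peptone-free mDixon, where indole production has been chemically verified. Mix 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. It is already brownish, but keep the malt and bile and pour some blanks.

**Titrate the tryptophan.** Use 0, 0.1, 0.25 and 0.5 mg/ml at 30 °C, with photos on days 4 and 8. Judge each spot and its halo against the same isolate without tryptophan. Choose a dose and day on which the dark ones can still be told apart.

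**Challenge the pale ones.** Allow about ten days on minimal agar, made per litre with 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Neither recipe should get peptone or ammonium. List isolates that only brown here as medium-dependent.

**Account for biomass.** Track your top and bottom candidates through a week in broth, and report blanked, cell-free OD400 over culture OD600.

**Check the chemistry.** Compare cultures with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter, since indoles can persist without pigment.

Write "low" only for normal growers that are pale on both media and low in that final assay. Your table will describe cultures, and may not reflect production on the scalp.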